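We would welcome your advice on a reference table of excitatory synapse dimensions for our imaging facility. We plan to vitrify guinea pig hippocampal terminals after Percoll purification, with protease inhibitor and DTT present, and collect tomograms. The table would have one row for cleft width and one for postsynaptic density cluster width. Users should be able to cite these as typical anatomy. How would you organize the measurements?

Allow more than one row for the cleft. In crude adult rat hippocampal material made in sucrose and EDTA without your additives, terminals with an open postsynaptic remnant have clefts about 30% wider than intact cultured synapses. Terminals whose postsynaptic side is sealed approximate the cultures. Your species and protocol may behave differently, but any such split would make a single entry depend on your yield of each type.

1. Assign terminals to the two types before measuring. Similar density cluster widths do not imply similar clefts.
2. Fix your membrane landmarks and measure approximately ten clefts of each type per batch, preferably over three batches in one buffer.
3. Look for an open excess of several nanometers that returns in each batch. If it does, mark that width as specific to isolated material. Whatever you find, leave the values unscaled.
4. Measure intact synapses identically, since both types could have moved together.

Print open, sealed and intact cleft widths on separate rows, and direct users to the intact row for anatomy.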